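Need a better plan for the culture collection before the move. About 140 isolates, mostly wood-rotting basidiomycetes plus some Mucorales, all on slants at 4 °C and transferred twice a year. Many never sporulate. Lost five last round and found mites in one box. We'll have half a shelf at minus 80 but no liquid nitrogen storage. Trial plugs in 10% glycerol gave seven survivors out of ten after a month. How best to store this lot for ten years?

Make minus 80 your main store, with a second copy under sterile water. Seven out of ten is a workable start, but keep the slants until each isolate has revived successfully.

1. Deal with the mites first. Quarantine that box, inspect the others, and subculture affected isolates from hyphal tips until clean.

2. For Mucorales, freeze dense spore suspensions in 15% glycerol, using young mycelium for nonsporulators.

3. For basidiomycetes, put five plugs from a growing margin in each vial of 10% glycerol. Allow an hour to equilibrate, then cool at about 1 °C per minute in a freezing container. Four vials per isolate will fill seven 81-place boxes.

4. For failures, including your three, grow mycelium in cryovials on sterile perlite moistened with malt broth and 5% glycerol, then freeze slowly. Colonized grain or sawdust is another good option.

5. Test one vial per isolate after a month, thawing quickly at 30 to 37 °C and plating on malt agar. Allow four weeks for growth. Recheck a representative set at one and five years.

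6. Keep backup plugs in tightly capped sterile water, ideally in another building, and renew every two years. Use 4 °C for most, but 15 to 20 °C for tropical or cold sensitive isolates.

Move the frozen stocks on dry ice once the destination freezer is cold, and send the backups separately.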